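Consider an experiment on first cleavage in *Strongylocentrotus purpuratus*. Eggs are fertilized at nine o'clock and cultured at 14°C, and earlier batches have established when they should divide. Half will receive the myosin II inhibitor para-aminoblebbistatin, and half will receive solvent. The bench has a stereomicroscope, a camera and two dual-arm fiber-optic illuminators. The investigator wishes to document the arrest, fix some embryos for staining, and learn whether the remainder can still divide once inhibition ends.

Illumination must be planned as carefully as dose. Despite the inhibitor's reputation for photostability, 5–7 minutes beneath four light guides at full power can restart cleavage in its continued presence. Simply watching the dish under bright lamps may therefore make the drug seem weak and put contracting rings into a sample labeled as arrested.

**Maintaining arrest.** Add stock to rapidly vortexing calcium-free seawater to reach 100 µM, since half that concentration permits substantial furrowing. Introduce the embryos about 60 minutes before cleavage is due, and place them in a dark incubator. Use the solvent dish to judge timing. Whenever the treated culture needs inspection, remove 200–300 µL, examine it briefly by dim transmitted light, and throw it away. Take embryos for fixation from the unexposed stock, working in low light.

Some elongation, flattening or shallow constriction is normal 20–30 minutes after controls cleave. Two nuclei eventually appear because the nuclear cycle continues with a delay, so the embryos cannot be held indefinitely.

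**Ending arrest.** After controls have divided, at roughly 140–160 minutes from fertilization, photograph a small treated sample in dim light. Leave the drug in place, turn all four guides on it at maximum brightness for 5–7 minutes, and photograph it again. Expect prompt constriction, and count furrows and completed divisions separately. Staining should reveal concentrated actin and myosin in these furrows, whereas arrested embryos retain a broad band of myosin clusters.

**Verifying the response.** Monitor the temperature under the lamps, and keep treated siblings in darkness at a matching temperature. Try several exposures to establish both a safe viewing time and a dependable release time for the apparatus. This calibration is necessary because the evidence is qualitative and confined to one species. The threshold, active wavelengths and proportion completing division are unknown, and although light appears to inactivate the drug, a contribution from heat remains possible.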